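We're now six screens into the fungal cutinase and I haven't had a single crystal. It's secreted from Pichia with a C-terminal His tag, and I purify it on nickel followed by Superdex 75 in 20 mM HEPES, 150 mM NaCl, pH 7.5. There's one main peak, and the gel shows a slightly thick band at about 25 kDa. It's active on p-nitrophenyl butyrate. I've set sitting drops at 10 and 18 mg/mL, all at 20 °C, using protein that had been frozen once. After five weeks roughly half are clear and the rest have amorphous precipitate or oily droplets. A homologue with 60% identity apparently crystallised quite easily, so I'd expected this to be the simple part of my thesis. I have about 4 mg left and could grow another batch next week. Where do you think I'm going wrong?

My best bet is heterogeneous protein, so I'd pause screening and get an intact mass. A thick band from Pichia suggests variable glycosylation, which neither Superdex nor activity would rule out. Check for N-glycosylation sequons and run 20 µg with and without Endo H. A sharper, lower band implicates N-glycans, while a 162 Da mass ladder surviving digestion suggests O-mannosylation.

Next come ragged or floppy ends. The alpha-factor leader often leaves extra Glu-Ala residues, and His tags can be clipped or hinder packing. Compare your boundaries and host with the crystallised homologue's. Concentration is less likely, since half your drops already precipitate or separate.

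If Endo H works, digest the remainder overnight without denaturant at pH 5.5 to 6. Either way, polish on a shallow ion exchange gradient and exchange into 10 mM HEPES, 50 mM NaCl. Rescreen at about 15 mg/mL at 4 and 20 °C. At 150 nL of protein per drop, each plate takes roughly 0.25 mg. Try microseeding from anything remotely crystalline, or from homologue crystals if obtainable.

Grow next week's batch and screen it unfrozen, but also start a trimmed construct with a cleavable tag and any occupied sequons mutated from Asn to Gln. If O-mannose is the problem, switch to E. coli, using SHuffle or periplasmic expression for the disulfides.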